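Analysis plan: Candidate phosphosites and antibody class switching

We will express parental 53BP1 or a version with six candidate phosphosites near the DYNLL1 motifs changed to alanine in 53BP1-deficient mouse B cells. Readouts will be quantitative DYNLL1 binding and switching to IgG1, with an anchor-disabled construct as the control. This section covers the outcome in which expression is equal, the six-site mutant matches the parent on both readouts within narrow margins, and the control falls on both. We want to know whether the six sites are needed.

Under this outcome, we will conclude that the six sites are dispensable for DYNLL1 binding and IgG1 switching in this backbone.

Alanine mutants near binding motifs become hard to interpret when binding falls. A substitution can weaken DYNLL1 binding even outside the anchor, probably by altering the longer strand that DYNLL1 holds, and that loss can be mistaken for a need for phosphorylation. Here the mutant binds and functions normally. It has lost both the original side chains and any phosphate they carried, and neither loss has mattered to these readouts. There is no defect to assign to one cause or the other.

We will normalize bound DYNLL1 to recovered 53BP1, express switching relative to the parent within each biological replicate, and report both ratios with confidence intervals. The anchor control will be shown alongside to demonstrate that each assay can register a loss. The claim will name the readouts and the backbone.

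We will report the result as planned, without adding single-site mutants, phosphatase treatments or a redesigned construct.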